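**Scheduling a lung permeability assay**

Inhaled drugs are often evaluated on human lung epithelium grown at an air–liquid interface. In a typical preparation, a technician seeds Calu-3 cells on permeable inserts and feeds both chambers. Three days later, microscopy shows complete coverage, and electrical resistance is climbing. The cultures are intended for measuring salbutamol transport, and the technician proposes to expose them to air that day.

Lifting at confluence is appropriate here. It causes trouble in primary fetal alveolar cultures, where type II cells accumulate after the sheet closes and benefit from 7–14 days of submersion. Calu-3 is an established airway cell line, so it has no such population to build. The technician should remove the apical medium as proposed and feed from below every two to three days. After about two weeks, the transport assay can proceed once stable resistance and low passage of a paracellular tracer confirm the barrier.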